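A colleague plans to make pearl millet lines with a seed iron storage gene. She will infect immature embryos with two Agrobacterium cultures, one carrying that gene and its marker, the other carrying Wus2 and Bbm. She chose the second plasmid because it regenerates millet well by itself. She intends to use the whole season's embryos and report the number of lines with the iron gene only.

My review asks for one batch first. In RTx430 sorghum, a morphogene vector that succeeds alone can fail as a helper, though the evidence, from an Axig1:Wus2 vector, is thin. PLTP driving both Wus2 and Bbm works there. Neither result is established for millet, so she should divide one batch between her plasmid and the PLTP helper, pairing each with the iron construct and running every culture alone too. She should count independent iron-gene events lacking morphogenes, and commit the season only to a helper that delivers them, keeping hers if it does equally well.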